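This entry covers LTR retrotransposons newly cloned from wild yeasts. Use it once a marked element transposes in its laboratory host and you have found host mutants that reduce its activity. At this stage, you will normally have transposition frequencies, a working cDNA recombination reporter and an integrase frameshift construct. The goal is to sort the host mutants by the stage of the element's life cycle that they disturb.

1. Construct several integrase active-site mutants, and confirm normal protein with no integration. Integrase can promote recombination without catalysis, so a frameshift may set the standard too low. For Tf1, it is low by about a third.

2. Check these controls for cDNA by DNA blot. Elements differ, and Ty1 and Ty3 need integrase to produce cDNA, so Tf1 values cannot be borrowed.

3. Measure recombinants per viable cell in liquid cultures of wild type, all controls and the host mutants. Patches can conceal severalfold losses.

4. Divide each host mutant's frequency by the active-site mean, and set a cutoff slightly below 1 according to control variation. This compares strains that all carry integrase protein.

5. Withhold the label "integration-specific" below that cutoff, even if a mutant matches the frameshift. The shortfall suggests an earlier defect or faulty recombination.

6. Set aside mutants whose Gag or integrase is reduced at least twofold, because low protein can explain poor transposition. Record the other passing strains as late-step candidates, since these tests cannot prove direct involvement.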